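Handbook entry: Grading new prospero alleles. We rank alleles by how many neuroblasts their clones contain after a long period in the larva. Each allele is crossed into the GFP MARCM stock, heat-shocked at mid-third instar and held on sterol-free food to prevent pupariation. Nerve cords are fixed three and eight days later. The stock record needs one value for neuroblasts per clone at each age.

1. Find and count clones by Miranda staining, with GFP hidden. After about a week, many late-induced mutant neuroblasts become quiescent-like and lose GFP while keeping Miranda. Scoring green cells could make a strong allele look weak.
2. Image whole cords, and treat each contiguous three-dimensional cluster of surplus Miranda-positive cells as one clone. Keep induction sparse so that neighbors do not merge.
3. Leave out solitary neuroblasts at the positions seen in controls of the same age and diet. Position is the guide because old normal neuroblasts also shrink and sprout extensions. Nuclear Miranda counts as positive.
4. Restore GFP and record green cluster neuroblasts divided by all cluster neuroblasts. Repeat for every allele and age, since they may lose label unequally.
5. Check that both counts agree on day three and that uninduced siblings have no clusters, because independent lineage tracing has not validated this rule.
6. Mark alleles that yield no surplus neuroblasts as unscorable by this procedure, because it cannot recognize their clones.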